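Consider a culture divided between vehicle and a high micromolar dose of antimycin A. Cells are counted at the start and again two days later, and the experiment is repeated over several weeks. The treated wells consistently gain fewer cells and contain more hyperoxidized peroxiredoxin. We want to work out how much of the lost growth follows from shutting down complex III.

A population that doubles D times grows by a factor of 2^D, so D = log2(final count/initial count). Define the treatment effect as Δ = D(treated) − D(vehicle).

Antimycin is a fermentation product whose composition can vary. As a simple model for doses that block respiration, write

Δ = C + L + e,

where C is the effect of complex III inhibition, L is any further effect of the particular lot, and e is experimental noise.

Averaging repeats from one vial shrinks e, but the mean approaches C + L. Raising the dose cannot change C after saturation, yet may enlarge L. Peroxiredoxin hyperoxidation cannot separate the terms either, because it can be similar whether or not a lot causes arrest. A precise result could therefore consist mostly of L. The design follows from this.

1. To expose L, vary it. Obtain roughly three lots across at least two suppliers, log their numbers, and retain old material for later comparisons.
2. To keep C comparable, test every lot and vehicle together in each experiment, over a dose range, and verify inhibition by oxygen consumption.
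3. Since serum can shift the response, use a single batch before confirming in another.
4. Since counts reflect both division and death, pair nuclear counts with EdU and Annexin V/7-AAD. MTT is a poor substitute when cells enlarge. Report Δ separately by lot.
5. To seek signs of L, compare ATF4, CHOP and HO-1 on one blot. Excess induction is a warning without a validated cutoff.

If any lot permits division despite continuously blocked respiration, C alone cannot explain arrest. Agreement among lots supports complex III, and myxothiazol helps exclude an extra activity they all share.

The supporting evidence comes from one cell line. The cause and frequency of lot differences are unknown, and your dose series must show whether they fade at lower concentrations.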